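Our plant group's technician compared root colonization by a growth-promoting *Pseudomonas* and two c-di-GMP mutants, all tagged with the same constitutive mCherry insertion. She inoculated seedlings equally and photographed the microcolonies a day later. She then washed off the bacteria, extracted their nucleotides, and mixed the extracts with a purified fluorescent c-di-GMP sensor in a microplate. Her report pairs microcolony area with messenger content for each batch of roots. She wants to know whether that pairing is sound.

The sensor first met these samples in the microplate, after the photographs had been taken. It therefore had no opportunity to affect the microcolonies.

Trouble can arise when bacteria must manufacture a sensor during colonization, making more as their c-di-GMP increases. The strongest producer may then aggregate abnormally, which undermines its area and its signal together. In that design, sensor readings need checking against separately inoculated hosts with a simple constitutive marker. Her living cells expressed only such a marker, so she has no need for a second set of seedlings.

She can finish the analysis as planned. Areas should come from uniformly thresholded mCherry images, with bare roots included. Plate readings should be blank-corrected, converted with a standard curve, and normalized to the number of bacteria recovered. A spiked extract provides the routine check that the assay works in this material. With each independent batch as one replicate, she can plot area against c-di-GMP per cell, noting that the latter is an average over the recovered population. The pairing is sound.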